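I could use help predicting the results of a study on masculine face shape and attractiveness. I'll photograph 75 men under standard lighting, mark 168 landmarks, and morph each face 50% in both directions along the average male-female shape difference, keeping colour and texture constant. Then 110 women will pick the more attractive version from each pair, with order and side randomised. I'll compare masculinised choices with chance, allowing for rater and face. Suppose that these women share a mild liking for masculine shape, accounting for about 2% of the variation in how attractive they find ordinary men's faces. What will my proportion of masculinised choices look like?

My first instinct is that 2% of the variance should give choices barely above half, but that figure describes ordinary faces, where skin, age and individual features all compete. Within each pair those differences vanish, so even a mild liking can decide the choice.

The manipulation is also large. The two versions differ by a whole male-female difference, which I would roughly put at two to three standard deviations of shape among men. Explaining 2% implies a correlation of about 0.14, so the versions should differ by roughly 0.35 standard deviations of attractiveness. If all the usual variation remained as noise, that would give about 60% masculinised choices. If matching reduces the noise to between a third and a half of its usual size, I get roughly 70 to 80%.

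Exaggerated faces might look odd and weaken the preference, but both versions are displaced equally from a real face, so I doubt that this would erase it.

I would expect roughly 70% masculinised choices, plausibly 60 to 80%, and clearly above chance. That would show the direction of the preference while greatly overstating its everyday importance. To measure that, I would also collect ratings of the unmodified faces and relate them to landmark masculinity.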